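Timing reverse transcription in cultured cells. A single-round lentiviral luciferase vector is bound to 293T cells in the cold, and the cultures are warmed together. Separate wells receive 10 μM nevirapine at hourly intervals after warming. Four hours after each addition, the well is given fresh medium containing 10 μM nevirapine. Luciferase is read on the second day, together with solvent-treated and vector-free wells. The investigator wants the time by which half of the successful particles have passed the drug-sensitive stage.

These data can be read as an ordinary time-of-addition curve. A medium change needs special care when it is meant to release a block, because cDNA synthesis can stay low for hours after high-dose nevirapine is withdrawn. Here the replacement medium contains the same dose. The block continues until the readout, and nothing in the analysis depends on a restart.

First subtract the vector-free background from every reading. Confirm that wells treated at warming give little signal, which shows that the block is effective. Then calculate the escaped fraction for each addition time t:

F(t) = [L(t) − L(0)] / [L(solvent) − L(0)].

Here L is the mean luciferase signal, and the solvent wells should have had matching medium changes. Plot F against addition time and interpolate to find where it crosses 0.5. Extend the series if it has not approached a plateau, and estimate uncertainty from independent repeats.

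The crossing estimates the median time at which particles that go on to express the reporter cease to be sensitive to nevirapine. No recovery lag belongs in the calculation.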